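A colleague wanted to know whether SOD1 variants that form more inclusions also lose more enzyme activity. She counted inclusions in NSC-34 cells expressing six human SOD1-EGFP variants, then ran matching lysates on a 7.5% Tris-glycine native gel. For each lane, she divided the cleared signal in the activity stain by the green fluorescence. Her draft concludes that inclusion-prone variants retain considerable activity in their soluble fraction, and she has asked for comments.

The inclusion counts can stay, but the conclusion needs new activity measurements with SOD1-tdTomato. Under these running conditions, a box drawn around SOD1-EGFP is liable to capture clearing from the cells' own mouse SOD1. Nothing in the green channel would reveal this.

That matters especially for her question. A variant that leaves little soluble fusion gives a small denominator, so any host contribution should inflate its ratio disproportionately. Overlap alone could therefore create the appearance of retained activity. The size of this error has not been established, so there is no standard correction to apply.

She should retag the variants and wild type, keeping EGFP for imaging and denaturing immunoblots. Because tdTomato's advantage is documented only qualitatively, she should also run untransfected lysate and inactive G85R-tdTomato, modifying the gel or run until neither clears at the fusion positions. With both signals in their linear ranges, she can divide background-subtracted fusion clearing by the aligned red fluorescence and normalize to wild type on each gel. She should measure the same species in every lane and report dimer fraction separately, since mutants may be largely monomeric. Only then should she plot activity against inclusions.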